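Iron starvation is the quick diagnosis, and an unsupported one, when cholera bacteria without efflux pumps turn up their iron-regulated gene hutA in rich broth. The gene also answers to an envelope stress system, which the missing pumps set off. Deleting that system's regulator removes the rise.

An opposite mistake awaits microscopists who count membrane wounds in macrophages by the arrival of the protein galectin-8. Mopping up calcium with BAPTA-AM abolishes the spots but leaves the wounds, probably because the protein is summoned by escaping calcium. Both experiments disturb the means of reporting, and the disturbance passes for news about the process.

**Worked case**

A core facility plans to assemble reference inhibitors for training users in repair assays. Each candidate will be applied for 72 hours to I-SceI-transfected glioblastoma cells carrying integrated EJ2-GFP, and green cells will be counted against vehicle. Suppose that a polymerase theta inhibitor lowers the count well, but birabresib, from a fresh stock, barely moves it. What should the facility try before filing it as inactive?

The successful inhibitor shows that the reporter can respond, just as galectin-8 responds well in cells with normal calcium. It says nothing about the reporter under a different drug. Like hutA, EJ2-GFP can be turned on by a second route: birabresib can yield green cells with no nuclease supplied. These may offset a true loss of repair, leaving an inhibitor catalogued as a negative control. Unlike the bacterial route, this one is unidentified, so it must be bypassed instead of deleted.

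The facility should test every candidate and vehicle without I-SceI, keeping dose and duration the same. Candidates that leave background alone can be judged as planned. Any that raise it appreciably should be labelled confounded in this line and retested on non-replicating plasmids cut before transfection, preferably with six-base microhomologies set ten bases back from the break. Pretreat for about two hours, include intact reporters for every treatment, and classify the compound from its corrected repair signal at 24 hours.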